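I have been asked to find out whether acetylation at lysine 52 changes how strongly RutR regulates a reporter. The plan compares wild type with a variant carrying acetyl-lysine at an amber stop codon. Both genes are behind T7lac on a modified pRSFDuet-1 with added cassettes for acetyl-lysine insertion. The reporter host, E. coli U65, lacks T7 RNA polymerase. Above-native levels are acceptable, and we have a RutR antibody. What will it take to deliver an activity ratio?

The ratio needs equal amounts of protein, or a shortage will look like an effect of acetylation. I need not reclone first, because this plasmid gives above-native, IPTG-dependent RutR in U65. There, wild type at 10 µM IPTG roughly matches the position 52 variant at 1 mM.

To find my own pairing, I will hold the variant at 1 mM and grow wild type at 0, 3, 5, 10 and 15 µM. I will harvest at OD600 0.6, immunoblot beside empty vector, and normalize to total protein. Each assay dose gets its own empty-vector reporter culture to expose any effect of IPTG itself.

My labmate asks, "Does anyone know why it expresses without T7 polymerase?"

I can offer only a guess. The host polymerase might read through the lac operator, starting in the backbone or the added cassettes. The blot measures the protein whichever explanation holds, so I will calculate the ratio from the doses whose bands match.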